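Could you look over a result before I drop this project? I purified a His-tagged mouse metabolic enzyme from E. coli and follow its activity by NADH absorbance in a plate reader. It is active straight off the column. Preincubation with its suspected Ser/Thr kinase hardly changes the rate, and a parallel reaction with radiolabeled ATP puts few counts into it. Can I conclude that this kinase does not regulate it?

Protein from E. coli can arrive already phosphorylated on Ser/Thr, sometimes enough to activate it. Occupied sites accept no label, so both readouts could miss regulation. How often this happens is unknown, so test your batch.

Treat some with lambda phosphatase alongside a mock, repurify both, and verify phosphate loss by intact mass. Incubate the stripped enzyme with ATP and either active or kinase-dead kinase. Compare rates for equal amounts of all samples, including untreated enzyme, and repeat the labeling. If stripping lowers activity and active kinase restores it while adding label, phosphorylation probably promotes activity.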